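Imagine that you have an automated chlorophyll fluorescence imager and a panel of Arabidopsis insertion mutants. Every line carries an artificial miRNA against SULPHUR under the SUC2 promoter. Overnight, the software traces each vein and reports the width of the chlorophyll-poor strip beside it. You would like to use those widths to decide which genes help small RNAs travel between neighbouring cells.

First, move the RNA source to the epidermis, using ATML1. Your camera cannot tell local spread from RNA that entered the phloem through primary plasmodesmata, so a broad strip can conceal a defect. From the epidermis, RNA has to cross secondary plasmodesmata to reach green tissue. Now have the software look for partial chlorophyll recovery across the blade, and check that the epidermal target remains silenced. And if a line has less amiRNA? Keep it until you have divided mesophyll abundance by epidermal abundance. A smaller quotient than the parent's suggests poorer transfer.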